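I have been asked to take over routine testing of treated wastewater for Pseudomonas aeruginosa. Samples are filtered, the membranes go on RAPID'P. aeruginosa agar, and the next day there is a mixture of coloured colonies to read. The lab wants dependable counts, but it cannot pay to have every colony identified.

My first instinct is to trust anything that grew on a selective plate. But these colonies sat on a filter, and I don't yet know whether they can grow on the agar itself. Nearly all true P. aeruginosa can, while many lookalikes cannot, so a second plate buys me a lot of certainty.

Which colonies should go forward? If I take only blue or green ones, I will mostly collect other species and leave behind the brown-tinged majority of my target. I need all three colours and their blends.

I'll use membranes with 10–80 colonies and transfer each candidate onto bare agar of the same kind, eight sectors to a plate. Both rounds get 21 ± 3 hours at 41.5 °C. Only regrowth in a target colour counts, and losing around one in four is normal.

The evidence behind that figure is narrow. I'll spend my identification budget on all colonies from a few membranes, with non-selective backups, to see whether the ones I discard really are other organisms.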